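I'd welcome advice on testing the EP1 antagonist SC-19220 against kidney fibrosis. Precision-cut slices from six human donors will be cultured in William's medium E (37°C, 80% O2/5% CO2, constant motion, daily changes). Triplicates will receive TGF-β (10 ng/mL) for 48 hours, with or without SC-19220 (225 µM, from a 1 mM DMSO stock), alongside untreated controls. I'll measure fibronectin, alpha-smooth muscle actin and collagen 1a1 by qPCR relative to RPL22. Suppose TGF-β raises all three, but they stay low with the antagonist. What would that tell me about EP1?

Your untreated slices could look healthy and TGF-β could induce all three genes while the antagonist wells fail for a reason neither control sees. Working back to the dosing step, reaching 225 µM from a 1 mM stock means adding 225 µL per millilitre of final medium. That is 22.5% DMSO, about 3 M, compared with the usual 0.1–0.5%.

That much DMSO for 48 hours, renewed daily, would be expected to cause severe osmotic and membrane damage and kill much of the tissue. Dying slices cannot mount a TGF-β response, so all three markers would stay low regardless of EP1. Normalising to RPL22 will not rescue this, because a ratio can look reasonable even when most RNA has gone. A reference transcript's persistence does not show that the tissue can still induce genes.

The compound itself is a second concern. At 225 µM, it is well above the low-micromolar range usually associated with EP1 antagonism, so toxicity or off-target effects are possible even with the solvent corrected. Their size needs measuring, whereas the DMSO alone is enough to explain your proposed result.

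As written, the result would tell you nothing reliable about EP1, and solvent toxicity is the likeliest reading. First check whether 1 mM is a recording error. If it is correct, make a much stronger stock, solubility permitting: 45 mM would give 0.5% DMSO at your dose. Check for precipitation in the medium, include lower doses, and match DMSO in every group, including TGF-β alone. Measure ATP per unit protein, LDH release and histology, and inspect RNA yield and raw RPL22 Ct values. Dose-dependent suppression in viable slices, reproduced with a structurally unrelated antagonist such as ONO-8711, would support a role for EP1 in the early fibrotic transcriptional response.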